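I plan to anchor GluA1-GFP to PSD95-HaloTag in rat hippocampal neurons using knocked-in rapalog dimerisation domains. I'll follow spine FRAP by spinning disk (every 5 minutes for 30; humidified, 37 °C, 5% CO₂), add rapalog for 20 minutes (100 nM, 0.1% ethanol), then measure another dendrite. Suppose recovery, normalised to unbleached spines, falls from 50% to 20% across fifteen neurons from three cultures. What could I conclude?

Besides induced dimerisation, the second measurement differs in having followed an earlier bleach, about 50 more minutes on the microscope and exposure to ethanol. To explain the result, these would have to remove 60% of the original recovery. Seven or so spinning disk time points are a light exposure, and temperature, humidity and CO₂ are controlled. Bleaching a few spines consumes little of the neuron's receptor pool, and moving to another dendrite avoids the locally affected region. Ethanol at 0.1%, about 17 mM, is also unlikely to restrict AMPA receptor exchange so strongly. These effects do not cancel by design, but they should be small beside a fall of 30 percentage points.

Normalisation to unbleached spines does largely cancel acquisition bleaching and illumination drift, because reference and bleached spines share them. It would not cancel a change in spine receptor content. If rapalog recruits extra GluA1, the same influx becomes a smaller fraction of the prebleach signal. However, that alone would require spines to become 2.5 times brighter within 20 minutes, which is unlikely and would be evident in the raw images. More modest accumulation, including continued brightening of reference spines, could affect the exact percentage, but would itself be consistent with capture at PSD95.

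The reasonable conclusion is that rapalog-induced coupling to PSD95 substantially reduces exchange of tagged GluA1 in spines, as expected for successful anchoring. The fraction not replaced within 30 minutes rises from about 50% to 80%. This describes retention over that window, since the sampling cannot distinguish permanent immobilisation from much slower exchange, and it does not establish a change in synaptic strength. A vehicle-only series with the same timing would quantify any small order effect, but is unlikely to alter the interpretation.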